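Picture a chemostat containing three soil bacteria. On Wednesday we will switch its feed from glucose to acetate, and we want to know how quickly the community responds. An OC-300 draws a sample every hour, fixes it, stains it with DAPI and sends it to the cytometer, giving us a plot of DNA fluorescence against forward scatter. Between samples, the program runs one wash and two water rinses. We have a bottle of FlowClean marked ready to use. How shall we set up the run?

Start by diluting that bottle a hundredfold: 5 mL of FlowClean into 495 mL of ultrapure water. After each measurement, send this through everything the sample touched, right up to the cytometer, and follow with both ultrapure water rinses.

Why dilute something sold ready to use? Because your next sample incubates in the chamber you just washed. The cleaner contains protease and detergent, and leftover droplets probably attack the cells. Neat cleaner, and even 10%, can shift the fingerprint, and you would give acetate the credit. Nor does strength buy cleanliness, since neat cleaner removes cells little better than water.

Even with 1%, expect roughly 1–4% carryover. You should not plan on 0.1%. Before Wednesday, alternate each species with water blanks for about ten pairs, staining everything. Divide each blank's cell concentration by that of the preceding sample and multiply by 100. Then check that the fingerprints match hand-prepared and water-washed controls within replicate variation. The evidence for this recipe is narrow, so your own organisms get the last word.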